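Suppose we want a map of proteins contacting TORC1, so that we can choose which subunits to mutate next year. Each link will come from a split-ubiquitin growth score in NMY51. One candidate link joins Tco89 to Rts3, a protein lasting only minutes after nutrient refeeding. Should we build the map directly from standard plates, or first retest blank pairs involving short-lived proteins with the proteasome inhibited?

A link requires growth, growth requires released reporter, and release requires enough of both partners to meet. A blank can therefore mean either no binding or too little protein, and the map inherits that ambiguity. Tco89 with Rts3 is blank on ordinary plates yet signals with 75 µM MG-132, 0.5% DMSO and 0.003% SDS, probably through Rts3 stabilization.

So retest first, using that whole mixture for three days at 30°C, alongside a negative control prey, plain plates and DMSO/SDS-only plates. Immunoblot both fusions, and keep negative links marked unknown unless the unstable partner accumulates.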